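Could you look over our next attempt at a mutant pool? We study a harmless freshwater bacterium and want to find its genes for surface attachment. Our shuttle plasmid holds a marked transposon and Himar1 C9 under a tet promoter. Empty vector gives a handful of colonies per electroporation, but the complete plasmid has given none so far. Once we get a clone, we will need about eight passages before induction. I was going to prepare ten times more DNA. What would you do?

Change the transposase to Himar1 E137K before preparing more DNA. C9 carries both Q131R and E137K, so you only need to restore glutamine at 131. The resulting enzyme has a little under half of C9's activity in E. coli, which is still far above wild type.

My concern is that your tet promoter lets through enough C9 to cut up the donor or damage essential genes. More DNA might win you a colony, but its descendants must still survive eight passages. A healthy strain with a milder enzyme can simply be induced at larger scale.

In the same rebuild, add a theophylline riboswitch so that translation is restricted too. Accept a lower induced level in return for less background.

When colonies appear, rehearse the whole expansion. Keep them under selection for eight passages or more, next to the empty shuttle vector, a transposon-only version and a transposase-only version. Should the complete construct alone fall behind, move down to Q131R-only or wild-type Himar1, or weaken translation again. Use the strongest version that passes. This rehearsal matters because the evidence for the design comes from Chlamydia, and even there premature transposition is only the presumed reason that C9 fails.

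Before scaling up, split a culture four ways and give it anhydrotetracycline, theophylline, both or neither. You may find that the riboswitch just lowers expression and its ligand contributes little.

For production, expand and induce under the best condition, saving uninduced cells to sequence in parallel. Judge the pool by how many different transposon-chromosome junctions it contains, as leftover plasmid can account for nearly all transposon reads. Work with more than one original transformant, which lets you tell favoured insertion sites from mutants that arose during expansion.

Keep adding independent inductions until new sites become scarce despite sufficient read depth, and take that pool into your attachment assay.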